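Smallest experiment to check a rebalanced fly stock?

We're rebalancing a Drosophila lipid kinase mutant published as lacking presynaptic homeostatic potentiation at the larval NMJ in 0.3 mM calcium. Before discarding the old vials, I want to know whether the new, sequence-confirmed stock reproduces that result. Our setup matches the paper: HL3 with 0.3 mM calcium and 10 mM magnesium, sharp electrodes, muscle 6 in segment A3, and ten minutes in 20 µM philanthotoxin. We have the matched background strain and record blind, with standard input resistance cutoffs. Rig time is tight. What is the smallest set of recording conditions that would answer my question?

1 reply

The tempting shortcut is to record only the new stock, with and without philanthotoxin, so it is worth asking what that would leave open. Smaller minis would show that the toxin worked, and a matching fall in EPSP amplitude would look like the published defect. But a normal larva can give that result too if the preparation fails to support potentiation, for example when it is stretched during incubation. Since your expected result is an absence, you need the background strain to compensate in your hands. Each genotype also needs its own untreated baseline, because their starting release may differ.

Then there is whether EPSP divided by mini amplitude tracks release faithfully. Large EPSPs sum nonlinearly, so shrinking them with toxin can create a modest apparent rise in quantal content. Your low calcium and 10 mM magnesium limit that, and you can apply the usual correction from resting potentials you already record. In the other direction, toxin pushes the smallest minis into the noise, inflating their mean and hiding some compensation. With healthy muscle 6 recordings and your resistance cutoffs, that is unlikely to conceal a response approaching a doubling, and the background strain would reveal it if it did. Neither issue needs another condition.

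You could also ask whether the phenotype depends on calcium, or whether the old stock still shows it. But you are testing a claim made at 0.3 mM, under matching conditions, with the allele confirmed. A calcium series answers a different question, and the old flies only become informative if the new ones disagree with the published result.

I would record four groups: background and rebalanced mutant, each with vehicle or toxin, interleaved, aiming for about eight muscles from at least four larvae per group. If minis fall similarly in both genotypes and quantal content rises clearly in the background while staying near baseline in the mutant, discard the old vials. I am confident that is enough for a complete block.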